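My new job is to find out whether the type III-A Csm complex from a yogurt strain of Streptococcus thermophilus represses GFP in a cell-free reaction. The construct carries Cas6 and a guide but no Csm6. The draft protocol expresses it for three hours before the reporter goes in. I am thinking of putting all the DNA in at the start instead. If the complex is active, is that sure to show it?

No, it isn't, although it is where I should start. My concern with the draft is that a head start can wipe out Csm repression, so I could discard a working complex. That happens with two related Ligilactobacillus salivarius complexes, on the evidence of a single guide and extract, and nobody knows why. For my yogurt strain it is only a risk.

Mixing everything at once costs me no extra step and can uncover hidden repression, but a poor guide could still give me nothing. I need several targets, some early in the transcript, with flanks that cannot pair with the crRNA's repeat-derived tag. I'll follow fluorescence for 16 hours at 29°C, subtract a mix-only blank and divide by the blank-corrected nontargeting signal.

If nothing represses, I'll take my best candidate and the nontargeting guide through both timings in triplicate, from the same lot of mix. Should the raw nontargeting signal collapse after the wait, I'll shorten it or use fresh mix. If neither timing works, I'll move to more guides and a direct cleavage assay before giving a verdict.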